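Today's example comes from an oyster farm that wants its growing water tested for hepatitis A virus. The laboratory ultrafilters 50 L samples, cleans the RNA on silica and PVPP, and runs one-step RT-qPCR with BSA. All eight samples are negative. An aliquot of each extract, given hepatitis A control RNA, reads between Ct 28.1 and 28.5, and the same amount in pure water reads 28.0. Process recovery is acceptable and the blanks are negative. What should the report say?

It should say that hepatitis A RNA was not detected, and give the detection limit.

You will remember when such negatives mislead us. Humic substances left in a water concentrate can hold back an RNA assay by many cycles despite BSA, and then we include T4 gene 32 protein at 25 ng/µL. That remedy has modest support and a mixed record, so you would verify it on your own spiked extracts.

Now look at the control RNA here. Subtract the water Ct from each extract Ct, and you get delays of 0.1 to 0.5 cycles, comfortably within the conventional limit of two. Even the largest corresponds to only about 1.4-fold at perfect efficiency. Notice also that every extract was checked, and with the hepatitis A assay itself, so we are not relying on a surrogate.

There is no meaningful inhibition to relieve. The laboratory keeps its BSA mix and leaves the extracts undiluted. It converts the assay's detection limit to copies per liter using the volume of water represented in each reaction, issues the report, and runs the same controls next time.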